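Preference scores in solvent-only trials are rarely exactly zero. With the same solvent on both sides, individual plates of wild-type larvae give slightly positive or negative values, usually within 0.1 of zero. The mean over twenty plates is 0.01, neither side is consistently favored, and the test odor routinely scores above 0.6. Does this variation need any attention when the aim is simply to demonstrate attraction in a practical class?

No, that variation needs no attention. A mean of 0.01 over twenty plates, with neither side favored, is just what a good solvent control looks like, and an odor score above 0.6 stands well clear of it.

Individual plates miss zero because a limited number of larvae rarely split exactly evenly. With the usual index, the number on one side minus the number on the other, divided by the total, a plate of 50 larvae that splits 27 to 23 already scores 0.08. Tossing 50 coins would often give a bigger imbalance than that. There is no reason to subtract the solvent mean or to discard plates that stray a little further.

Keep the protocol as it is, and have each group run one solvent plate and one odor plate. Then pool the results and plot every plate as a dot, with the two conditions side by side. Students will see one cluster around zero and another well above it, which demonstrates attraction and shows why replicates matter. It helps to tell them beforehand that the control will rarely be exactly zero, particularly with few larvae on a plate, so that they don't mistake a normal result for an error.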